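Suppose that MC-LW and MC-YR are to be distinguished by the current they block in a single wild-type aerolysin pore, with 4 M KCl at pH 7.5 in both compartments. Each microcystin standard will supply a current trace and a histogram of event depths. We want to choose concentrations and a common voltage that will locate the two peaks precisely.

A molecule in the pore lowers the current from I₀ to I, giving a depth D = (I₀ − I)/I₀. For N independent, comparable events, uncertainty in mean depth shrinks as 1/√N, which suggests adding analyte to raise N.

That reasoning assumes concentration leaves each event unchanged. Yet at 50 nM, MC-LW gives two-level blockades that often fail to clear. Such events have no single I, and therefore no single D.

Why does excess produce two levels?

The cause isn't settled. Aromatic interactions might hold one molecule in two states, or another molecule might enter before the first exits. Either way, dilution restores usable MC-LW events.

Shape must therefore be secured before count. Load MC-LW at 25 nM or less and MC-YR at 50 nM. Choose 160 mV, which separates their depths, because qualitative evidence shows MC-LW events are too prolonged and few at 100 mV. If clean, promptly clearing events remain scarce, try raising N by recording longer.

To check the loading, calculate f, the number of stepped or uncleared events divided by all events, before and after dilution at constant salt and voltage. If f falls, adopt the lower concentration.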